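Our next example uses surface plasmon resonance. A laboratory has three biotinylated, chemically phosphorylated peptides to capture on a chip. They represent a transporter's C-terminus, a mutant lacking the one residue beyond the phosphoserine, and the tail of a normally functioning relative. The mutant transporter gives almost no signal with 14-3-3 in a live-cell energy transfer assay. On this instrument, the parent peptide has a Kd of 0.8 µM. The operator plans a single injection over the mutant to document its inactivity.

Notice the words "chemically phosphorylated". The mutant on this chip carries a phosphate that it may seldom carry in cells, because shortening the tail can impair kinase recognition and leave the site more exposed to phosphatases. The dark cells reflect those effects on top of any lost affinity.

Plan a full concentration series, then. Scaling 0.8 µM by about 3 to 25 suggests a Kd of 2 to 20 µM, although that factor has a narrow basis and needs testing here. Inject a strongly binding isoform in steps up to about 100 µM, subtract a reference surface, and include unphosphorylated peptide as a control. Fit the plateau responses to baseline + amplitude × P/(Kd + P), with P the injected concentration.

Run the relative on the same chip, since surface and solution values can disagree severalfold. It may prove weaker than the mutant. If so, affinity alone cannot account for the cellular failure. Either way, determine how much transporter is phosphorylated in cells, using a phosphate-affinity gel with dephosphorylated and serine-to-alanine samples alongside.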